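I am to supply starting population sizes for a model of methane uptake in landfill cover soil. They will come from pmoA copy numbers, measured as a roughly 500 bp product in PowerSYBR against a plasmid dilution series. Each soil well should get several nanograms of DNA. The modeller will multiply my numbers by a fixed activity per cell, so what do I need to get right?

These numbers arise from assuming that soil wells and plasmid wells amplify alike. With a long product in PowerSYBR, they don't: the standards, having little total DNA, are less efficient, even if their slope looks good. My counts would be inflated, and the predicted methane uptake with them. Carrier DNA removes most of the efficiency difference and lessens that inflation. I will make sure my primers don't match pUC19, then add it at 0.05 ng/µL final to the whole master mix for standards, soils and blanks.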